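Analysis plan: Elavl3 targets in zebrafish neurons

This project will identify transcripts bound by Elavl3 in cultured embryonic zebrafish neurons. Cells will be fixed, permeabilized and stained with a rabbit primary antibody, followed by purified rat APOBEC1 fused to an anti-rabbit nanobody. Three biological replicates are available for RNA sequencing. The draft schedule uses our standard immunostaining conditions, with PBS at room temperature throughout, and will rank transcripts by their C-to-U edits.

We will amend the incubation before collecting data, because room-temperature PBS is expected to keep the purified enzyme almost inactive. Unedited transcripts would then be wrongly scored as unbound.

That inhibition is useful during targeting. We will bind the fusion, titrated around 1 µg/mL, and wash off the excess in PBS on ice. Two rinses in cold low-salt buffer will remove the PBS. Editing will then proceed overnight at 37 °C in the same buffer, consisting of 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl. The enzyme determines this temperature, regardless of how the fish were reared.

Background will be considerable. We will retain clusters present in all three replicates, remove those seen in buffer-only samples, and require enrichment of U-rich Elavl motifs over samples lacking primary antibody.

Evidence for the salt limit is narrow and inconsistent across laboratories. We will first verify our batch on a test transcript at 20, 50, 75 and 150 mM NaCl, treating about 25% editing as success.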